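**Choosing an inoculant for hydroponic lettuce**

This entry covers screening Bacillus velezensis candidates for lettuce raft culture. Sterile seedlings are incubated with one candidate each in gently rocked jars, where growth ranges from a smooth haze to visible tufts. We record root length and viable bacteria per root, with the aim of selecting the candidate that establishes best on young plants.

Score each candidate on its spread to a sterile seedling as well as its direct root count. Tufted biofilms can slough off in the wash, making an excellent colonizer look ordinary.

1. Inoculate twelve seedlings per candidate, plus imaging spares, for 48 hours. This supplies six for each assay.
2. Dip each slowly in fresh medium twice. Leave clinging tufts alone, because further washing deepens the undercount.
3. Image the spares before and after dipping to reveal which candidates shed.
4. Harvest six roots. Pair each remaining plant with a sterile one in uninoculated medium, shake gently for 48 hours, then dip and harvest the recipient. This credits cells that detach and settle elsewhere.
5. Disperse and plate each root's bacteria, confirming breakup microscopically, since a whole clump yields one colony.
6. Rank both assays by mean log colony-forming units per millimeter. Where they differ and shedding is heavy, favor spread, because direct counts are then only lower bounds.

Support comes from a single Bacillus lineage. If your images show little loss, direct counts may be enough.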